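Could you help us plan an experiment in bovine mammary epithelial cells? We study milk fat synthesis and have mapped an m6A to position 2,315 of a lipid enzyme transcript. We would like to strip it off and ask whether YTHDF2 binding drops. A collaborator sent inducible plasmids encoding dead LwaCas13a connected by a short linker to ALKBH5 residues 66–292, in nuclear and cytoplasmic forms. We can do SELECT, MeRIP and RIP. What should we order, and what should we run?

Demethylation by this particular fusion appears confined to the stretch of RNA that its guide pairs with. Your spacer should therefore span position 2,315. Leaving the base exposed sounds sensible for an enzyme that prefers single strands, but a guide ending as little as 3 nt away can do nothing. Do not borrow spacing rules from other Cas13 editors.

1. Order the reverse complement of positions 2,301–2,328, after confirming that this sequence is unique among bovine transcripts. These 28 nt run from 14 bases before the mark to 13 after it.

2. Order two alternatives, against 2,296–2,323 and 2,306–2,333. Both still include the mark, and no ideal position within the spacer has been established. Add one guide beside the site as a probable negative. Support for the tight boundary is limited, and this will show whether it holds in your cells.

3. Choose the cytoplasmic plasmid. Either form can demethylate, but this is the appropriate one for following YTHDF2-driven turnover.

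4. Allow roughly 24 hours after induction, then perform SELECT at 2,315 and at an unmethylated reference position in that transcript. Subtract the reference Ct from the target Ct to obtain ΔCt, and subtract the uninduced ΔCt from the induced one to obtain ΔΔCt. Relative product equals 2^(−ΔΔCt). The methyl group hinders elongation and ligation, so the guide yielding the most product is your best. Expect a good part of the methylation to remain. Give any close neighbouring m6A its own assay, and avoid ranking guides by MeRIP, which blends adjacent sites.

5. Perform YTHDF2 RIP with that guide and the active editor, that guide and the inactive H204A mutant, and a non-targeting control. Normalise each to input. Since the complex occupies the reader's binding site, signal may fall through obstruction alone. Assign only the additional fall with active enzyme to loss of the mark.

If you later change the Cas13, linker or enzyme, tile overlapping and flanking guides again.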